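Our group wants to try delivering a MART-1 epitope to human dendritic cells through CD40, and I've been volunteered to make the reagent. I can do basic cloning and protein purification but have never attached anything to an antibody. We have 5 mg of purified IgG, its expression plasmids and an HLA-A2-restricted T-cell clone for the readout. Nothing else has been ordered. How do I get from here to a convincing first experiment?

I'd skip chemistry and genetically fuse the epitope to the heavy chain C terminus, keeping your IgG for controls.

- Check whether your clone recognises MART-1 26–35 A27L, which binds HLA-A2 better, then encode it with native flanks and a short linker.
- Transfect 30–100 ml of Expi293 cells with both chains, purify on protein A or G, and check aggregation, endotoxin and CD40 binding.
- Pulse HLA-A2-positive monocyte-derived DCs with 0.1–100 nM for four hours, wash thoroughly, add T cells and measure interferon gamma overnight.

Include an isotype fusion, short peptide and A2-negative DCs. Convincing targeting means beating the isotype fusion mixed with unconjugated anti-CD40, since CD40 signalling itself improves presentation.

If expression is poor, buy a cysteine-tagged long peptide and couple it to 1 mg of IgG using sulfo-SMCC.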